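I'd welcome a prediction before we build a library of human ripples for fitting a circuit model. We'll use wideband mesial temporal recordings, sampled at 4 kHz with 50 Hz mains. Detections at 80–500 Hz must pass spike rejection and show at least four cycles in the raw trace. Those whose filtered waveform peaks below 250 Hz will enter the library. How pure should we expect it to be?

Filter ringing from sharp transients is the familiar contaminant, but requiring cycles in the raw trace guards against that. What remains is that your entry test has a lower limit supplied only by the filter. An oscillation lasting a few cycles occupies a broad stretch of spectrum, so a vigorous one below the cutoff still gets partly through, and the surviving part appears faster than the original.

A 65 Hz burst can thus satisfy every one of your criteria. Expect real oscillations, with a substantial minority of gamma among them. On thin evidence, around a fifth of accepted events is plausible, and the share rises once fast ripples are removed. You would be tuning a ripple model partly to gamma bursts with wrongly assigned frequencies.

Triggering an 80–500 Hz detector is no guarantee of oscillating above 80 Hz, so decide membership from the original recording. Apply a Stockwell transform to a one-second unfiltered segment around each detection. At the instant the envelope is highest, locate the peak between 60 and 500 Hz. For close calls, inspect the raw cycles, since spacing longer than 12.5 ms means less than 80 Hz. Admit peaks from 80 to under 250 Hz, and keep the slower events as a separately counted gamma set.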